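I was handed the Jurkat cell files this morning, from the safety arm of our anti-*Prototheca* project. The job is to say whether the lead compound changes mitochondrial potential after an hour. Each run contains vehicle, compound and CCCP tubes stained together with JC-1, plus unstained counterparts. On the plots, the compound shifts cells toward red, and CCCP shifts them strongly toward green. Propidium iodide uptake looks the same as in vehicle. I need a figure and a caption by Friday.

A JC-1 ratio tells me the direction of a potential change only if a known depolarizer lowers it in the same cells under the same staining conditions. That can fail in *Prototheca wickerhamii*, where there is limited evidence of CCCP driving the ratio upward. With a control like that, I could claim no more than a possible disturbance of the mitochondria.

My tubes contain Jurkat cells, though, and CCCP sends them toward green. The dye is responding the right way, so I have no reason to carry the algal problem into this analysis.

I'll subtract the unstained backgrounds, calculate R = red/green, and divide each R by that run's vehicle value. I'll look over the separate channels as I always do. The unchanged propidium iodide uptake gives me no hint that leaky cells explain the shift.

The figure will show compound and CCCP side by side. My caption will say that the compound increased the ratio, consistent with hyperpolarization. If we later want a firm mechanistic claim, I'll add a second probe with its own uncoupler control.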